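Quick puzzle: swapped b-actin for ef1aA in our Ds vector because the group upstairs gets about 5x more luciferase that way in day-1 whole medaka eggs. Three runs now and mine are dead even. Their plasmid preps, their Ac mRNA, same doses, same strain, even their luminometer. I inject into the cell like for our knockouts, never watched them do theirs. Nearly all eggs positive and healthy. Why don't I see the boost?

Most likely they inject into the yolk, while you inject into the cell. The two promoters give about the same day-1 activity from the cytoplasm, but in the yolk ef1aA rises severalfold and b-actin doesn't. A whole-egg lysate counts all that protein, even if it's made outside the embryo proper. Strong ef1aA expression in the yolk syncytial layer may be the reason, though that is unproven. Nearly all eggs are positive either way, so that tells you little about yield.

Ask to watch them inject, noting position, depth and stage. Then split one batch four ways, with each promoter injected into cell or yolk, and read at least three pools of each at one day, yolk included. For yolk injections, put 2 to 4 nl of your usual mix into the yolk of one-cell eggs, and inject about a quarter more eggs, as fewer survive. If the boost appears only with yolk injection, you have your answer. A GFP version should glow mainly in the yolk.

If they also inject into the cell, compare harvest time and incubation temperature, since the promoters may ramp up differently. Read a tenfold lysate dilution too, because a saturated assay can make two strong signals look equal. Failing that, have them inject half your eggs and process everything together.

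If you just want more protein per egg, use ef1aA in the yolk once your counts confirm the gain. For knockouts, expression in the embryo or a stable line, keep injecting into the cell, as material passes poorly from yolk to embryo in medaka.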